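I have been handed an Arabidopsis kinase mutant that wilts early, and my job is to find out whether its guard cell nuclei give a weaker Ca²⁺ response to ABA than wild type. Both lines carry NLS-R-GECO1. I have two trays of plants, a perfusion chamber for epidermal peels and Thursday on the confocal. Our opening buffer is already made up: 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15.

A rushed comparison could make this mutant look normal even if it is impaired. If I perfuse straight from that bottle, its 20 µM CaCl₂ can set nuclei fluctuating in both lines, despite the 50 mM KCl. ABA responses are irregular too, so I could not easily sort the peaks afterward. I would count too many, and the raised baseline would shrink my normalized amplitudes.

So I need a second bottle, identical except that I leave out the CaCl₂. I do not need a chelator.

1. I will first run each buffer for the full recording time, including a switch to vehicle alone. This behavior has been described by only one laboratory with one sensor, so I want to see it here. If traces without calcium wander, I will look for carryover and focus drift. I will also make sure that wild type still responds to ABA.
2. I will open stomata in the complete buffer for three hours in light.
3. I will move each peel to the second buffer only when I am ready to image it, because long withdrawal could weaken its response. My baseline will last five minutes, with a frame every ten seconds.
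4. I will apply 20 µM ABA in that same buffer for 45 minutes. Bringing calcium back now would give the cells two stimuli.
5. I will end with five minutes of 100 mM CaCl₂, so that I can tell an unresponsive mutant nucleus from a failed sensor.
6. I will calculate y = (F − F₀)/F₀, taking F₀ as the mean of the 30 baseline frames. Rises and falls of at least 0.5 will count as peaks, once I have checked that cutoff against my noise.
7. I will sum (y₁ + y₂)(t₂ − t₁)/2 over consecutive frames, then compare the genotypes on both area and peak count.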